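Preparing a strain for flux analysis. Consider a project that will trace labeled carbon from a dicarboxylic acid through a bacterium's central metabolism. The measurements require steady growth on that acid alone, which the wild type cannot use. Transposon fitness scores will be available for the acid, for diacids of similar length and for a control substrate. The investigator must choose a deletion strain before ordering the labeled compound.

Measure the top hit's in-frame deletion on unlabeled substrate, and if it grows poorly, try a second deletion in the same strain. Scores cannot replace this test. They are relative, so slight growth can look spectacular among nongrowing mutants, and single insertions leave combinations untested.

To choose the second gene, list all regulators with positive scores on the target. A workable filter is fitness above 1 and a t-score above 4 on at least one test substrate. Favor strong enrichment on a related diacid but not the control, backed by adjacent catabolic genes or the targets of homologs.

Retain this candidate even if its own deletion gives no growth. In a Ralstonia strain, just such a deletion turns the top mutant's scant growth on glutarate into robust growth. Other organisms may differ.

Run the wild type, both singles and the double in replicate on the target and related diacids, recording lag, rate and final density. If the double fails, retest clones from the enriched pool. Order the label only when a strain grows well enough, choosing a single deletion if that suffices.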